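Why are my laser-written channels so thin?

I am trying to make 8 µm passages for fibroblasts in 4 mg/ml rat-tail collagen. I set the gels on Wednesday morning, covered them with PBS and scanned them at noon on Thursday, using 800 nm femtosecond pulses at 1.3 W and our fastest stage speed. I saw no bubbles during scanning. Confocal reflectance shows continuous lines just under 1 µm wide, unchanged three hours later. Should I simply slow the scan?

Yes, slow it down. Channels can close regardless of a suitable dose when they are written in freshly set collagen, which fails to hold its shape after the bubbles collapse. Your gels had already spent a day under PBS, so that concern does not apply. Stable hairlines without bubbles indicate a dose below the cavitation threshold. Dose scales as power divided by speed, so halving the speed doubles it. Step down until cavitation begins, let the gas clear, and confirm the width and bead flow as usual.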